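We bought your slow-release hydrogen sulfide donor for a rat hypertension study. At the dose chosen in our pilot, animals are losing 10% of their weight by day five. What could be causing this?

The likeliest cause is that the dose is too high with repeated administration, so the rats are eating and drinking less. Pause dosing, involve your vet today, offer wet food and check your humane endpoints.

1. Sulfide exposure may be building up or causing hypotension, especially if the pilot was shorter or used healthy rats. Check blood pressure before and after dosing, and restart after recovery at a third to half the dose.

2. The vehicle or route may be responsible. Intraperitoneal irritation, gavage injury and unpalatable drinking water all reduce intake. Check pH, minimize solvent and change route if needed.

3. The solution may differ from the pilot's. Stored solutions can release sulfide early, so prepare fresh from dry powder and recheck the lot and calculations.

4. The model may contribute. Angiotensin II and recent surgery both cause weight loss, so allow recovery before dosing.

Your vehicle-treated hypertensive rats are the quickest test. If they're losing too, look at the model, vehicle or route. If not, measure food and water intake, check creatinine and liver enzymes, and run a small seven to ten day dose comparison including spent donor, which will reveal byproduct toxicity.

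If no tolerated dose lowers pressure, switch donor class. Dehydration and weight loss can lower pressure themselves, so treat this cohort's readings cautiously.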